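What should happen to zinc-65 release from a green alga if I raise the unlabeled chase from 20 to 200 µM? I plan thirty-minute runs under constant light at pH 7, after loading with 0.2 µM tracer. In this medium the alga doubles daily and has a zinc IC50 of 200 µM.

You would be increasing a measuring reagent that live cells also respond to, and such reagents can change the very thing they report. MitoTracker Red, for example, can make plant mitochondria look elongated, possibly by disturbing their membrane voltage.

Your stronger chase reaches the IC50. In export-deficient bacteria, that can slow tracer release, probably through inhibition or internal dilution of label. I suspect unchanged or slower release in your alga too, which you might mistake for weak export, but it needs testing.

Your chase is also a zinc dose, so judge it against tolerance and metal content. Run 20, 60 and 200 µM beside an unchased control, and measure total cellular zinc by ICP-MS before and after. If release slows while total zinc soars, call that dose overload and use a lower one.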